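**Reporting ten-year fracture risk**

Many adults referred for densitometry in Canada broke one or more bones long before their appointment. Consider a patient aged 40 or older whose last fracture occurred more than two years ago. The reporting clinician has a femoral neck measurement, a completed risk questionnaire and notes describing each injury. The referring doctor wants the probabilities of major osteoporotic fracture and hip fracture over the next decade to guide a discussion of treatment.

Most clinicians would run Canadian FRAX with bone density, answer "yes" to prior fracture, and copy out the result. Because that answer conveys neither location nor number, the result understates the lasting risk from spinal or repeated fractures.

Complete the calculation by counting distinct, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. Any two or more call for multiplying major osteoporotic probability by 1.3 and hip probability by 1.7, with nothing extra for vertebral involvement. A solitary clinical vertebral fracture calls for the 1.3 alone, with hip probability untouched. All other histories, including an isolated hip fracture, need no change.

Assign the risk category afterwards. For example, one painful vertebral fracture six years ago turns a major osteoporotic probability of 19% into 24.7%, above the usual 20% threshold.

Keep both figures on file, since the factors derive mostly from women and await independent validation. They are not established for other national models, calculations without bone density, or silent vertebral fractures. Fractures within two years require separate recency adjustments.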